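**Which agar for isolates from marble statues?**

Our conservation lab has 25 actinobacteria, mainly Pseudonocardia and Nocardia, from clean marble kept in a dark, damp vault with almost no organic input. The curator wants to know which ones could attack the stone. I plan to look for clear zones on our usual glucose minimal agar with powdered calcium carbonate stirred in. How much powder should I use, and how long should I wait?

**Best answer:** A carbonate halo depends on the medium as well as the strain, and glucose can push it in either direction. With cave Streptomyces, sugar helps on dilute nutrient agar yet can prevent clearing on minimal agar. That may not carry over to your genera, but your vault is also poor in carbon, and your plan could overlook most of the organisms you want.

Use 2 g/l CaCO₃ and make your main batch of minimal agar without any sugar. Make a companion batch differing only by 5 g/l glucose, as a few isolates may depend on it. Note your nitrogen source, since ammonium salts can cause acidification during growth. Put all 25 on both, include uninoculated plates, and wait four weeks at 28°C.

Read growth separately from clearing. Comparing how many clear only without glucose with how many clear only with it will show which way sugar acts for you. Give the curator everything positive on either plate as a minimum list, explaining that halos alone do not prove damage to the statues.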